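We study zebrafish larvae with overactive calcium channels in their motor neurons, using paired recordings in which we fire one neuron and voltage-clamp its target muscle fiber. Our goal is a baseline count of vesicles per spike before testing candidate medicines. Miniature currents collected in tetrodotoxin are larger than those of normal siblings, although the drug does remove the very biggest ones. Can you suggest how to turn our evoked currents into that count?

When most spikes release nothing, most successes are single vesicles. Minis at hyperexcitable terminals may remain multivesicular despite tetrodotoxin, so dividing by them risks undercounting. Omit the drug and lower calcium, separately for mutants and siblings, until about 80% of confirmed spikes fail. Collect roughly 100 successes, locate the first nonzero amplitude peak, and divide your normal-calcium evoked current by that value at the same holding potential. The evidence is indirect and comes from flies, so check that the peak survives further calcium reduction unchanged, and compare it with your minis.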